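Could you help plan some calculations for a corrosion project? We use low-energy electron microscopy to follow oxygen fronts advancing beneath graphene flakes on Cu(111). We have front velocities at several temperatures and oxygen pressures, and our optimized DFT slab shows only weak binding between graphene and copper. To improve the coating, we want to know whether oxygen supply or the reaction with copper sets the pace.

Calculate two complete pathways, one with graphene fully relaxed and one with every carbon's x and y held at the starting values while z relaxes. You don't know whether a flake slides as oxygen advances, and lateral placement can move barriers by roughly 0.7 eV. The comparison will show the size on copper. Avoid freezing the graphene, which blocks lifting and probably inflates repulsion.

Start both from your optimized slab, relax oxygen and the upper copper layers, and note any sliding. Obtain nudged elastic band barriers at appropriate coverages, with uncoated copper for reference, and never combine energies across pathways. Include oxygen entry at edges or defects, because intact graphene is impermeable to it.

Build two kinetic models using k = (k_BT/h) exp(−ΔG‡/k_BT) with site area and pressure factors. Scale each step's forward and reverse constants equally to see whether the velocity responds, then compare velocities and apparent activation energies with your measurements. If both models point to entry, concentrate on sealing openings. Where they disagree, report the range.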